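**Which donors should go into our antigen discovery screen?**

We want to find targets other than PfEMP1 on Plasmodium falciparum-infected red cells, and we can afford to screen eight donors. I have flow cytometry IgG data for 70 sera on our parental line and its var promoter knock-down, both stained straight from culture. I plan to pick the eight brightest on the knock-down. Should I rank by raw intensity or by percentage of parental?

**Best answer:** Your knock-down was stained straight from culture, so it probably still carried PfEMP1. That could explain half its signal, and either ranking might select strong PfEMP1 responders.

Restain after giving the cells 10 µg/mL TPCK-treated trypsin (15 minutes, 37 °C), followed by inhibitor and a wash. This strips trypsin-sensitive PfEMP1 while reportedly leaving RIFINs, which 1 mg/mL would destroy. A matched SBP1 knockout also works. Rank donors by background-corrected intensity on that preparation. The approach is only lightly tested, so check by blot that RIFIN and STEVOR survive.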